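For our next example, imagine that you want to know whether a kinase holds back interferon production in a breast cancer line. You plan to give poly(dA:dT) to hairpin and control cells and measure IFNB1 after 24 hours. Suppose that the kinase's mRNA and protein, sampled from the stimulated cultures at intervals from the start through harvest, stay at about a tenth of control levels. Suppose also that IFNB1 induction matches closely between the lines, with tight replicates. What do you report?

You would hesitate if knockdown had been confirmed only at rest, since poly(dA:dT) brings silenced FGFR1 mRNA back in tamoxifen-resistant T47D and MCF7 cells. But look at where our measurements come from. They come from the stimulated cultures, they cover the whole response, and both transcript and protein stay down. A returning target therefore cannot explain this result, and the hairpin is a suitable tool. Make the ordinary comparison, give its confidence interval, and report that depleting this kinase by about ninety percent does not detectably alter IFNB1 induction under these conditions.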